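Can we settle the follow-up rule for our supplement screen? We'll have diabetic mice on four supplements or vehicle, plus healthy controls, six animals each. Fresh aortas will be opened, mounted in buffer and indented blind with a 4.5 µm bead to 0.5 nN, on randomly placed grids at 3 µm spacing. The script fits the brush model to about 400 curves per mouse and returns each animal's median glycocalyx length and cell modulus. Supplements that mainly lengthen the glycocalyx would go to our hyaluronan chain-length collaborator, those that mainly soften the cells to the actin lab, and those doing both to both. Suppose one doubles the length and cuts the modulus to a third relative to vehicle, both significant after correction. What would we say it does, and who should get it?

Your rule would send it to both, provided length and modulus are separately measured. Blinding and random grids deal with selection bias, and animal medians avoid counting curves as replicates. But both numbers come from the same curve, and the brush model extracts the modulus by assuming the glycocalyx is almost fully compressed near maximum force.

One change might therefore move both outputs, so I'd work backwards from what each lab needs. The chain-length collaborator needs existing coat to have grown taller, and the actin lab needs like sites to have become softer. Your script compares whole surfaces, which answers those questions only if treated and vehicle grids sample the same kinds of site in similar proportions.

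The two medians can't show whether that holds, and theory wouldn't tell me how it fails. Limited experimental evidence from opened aortas suggests that coated areas alternate with bare ones, where the model reports a short brush that isn't there and much too stiff a cell. Preserving more coated area could give your entire result with neither longer chains nor altered actin.

I'd make no claim of mechanism and no referral until the curves are classified. Plot log modulus against log length, and check for distinct long, soft and short, stiff groups. For each mouse, report the covered fraction, length from covered sites alone, and separate moduli, fitted deep on covered sites and shallow on bare ones. Trust the deep values only if they're stable across fitting windows, as expected for a flattened brush. Then apply your rule to those lengths and moduli, adding increased coverage as its own category.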